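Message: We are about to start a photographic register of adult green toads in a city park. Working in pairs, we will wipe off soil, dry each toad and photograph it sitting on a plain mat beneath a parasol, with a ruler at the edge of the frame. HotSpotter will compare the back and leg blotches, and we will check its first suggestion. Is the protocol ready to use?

Reply: The part I would test is reading a colour pattern from a surface that is lumpy and can fold. Raised features make small shadows even in shade, and a computer may match those instead of pigment, while folding takes real markings out of view.

In agile frogs, such shadows cost dry animals some first-place matches. Your toads have prominent warts and sit with their legs tucked in, so I suspect that you would register some individuals twice. Their bold blotches might outweigh the effect, however, and results from frogs indoors cannot settle that for toads outdoors.

Pilot the method that works for the frogs, in which water suppresses gloss and shadows and a standard hold displays the legs. Rinse the toad, then have your partner submerge it briefly by the ankles, back upwards, in a plain container of shallow, clean, amphibian-safe water. The legs should come gently backwards, untwisted and a little flexed. Keep the parasol, leave the flash off, and aim squarely through a calm surface. Photograph independently identified toads both ways on separate occasions, and query them against a realistically large catalogue. If the submerged pictures put the true match first more often, adopt them for the register.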